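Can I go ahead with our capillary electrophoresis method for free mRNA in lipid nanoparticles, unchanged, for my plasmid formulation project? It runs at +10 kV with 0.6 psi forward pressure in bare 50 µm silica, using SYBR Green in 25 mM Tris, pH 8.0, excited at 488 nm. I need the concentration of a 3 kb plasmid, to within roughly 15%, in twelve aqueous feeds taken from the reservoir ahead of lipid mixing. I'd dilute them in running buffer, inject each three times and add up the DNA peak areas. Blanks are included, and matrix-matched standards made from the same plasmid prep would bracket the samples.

In bare silica at pH 8.0, electroosmotic flow runs strongly toward the cathode, and your forward pressure pushes in the same direction. Plasmid DNA migrates against that flow, but so does mRNA, and in free solution long nucleic acids have broadly similar mobilities that depend little on length. A method that carries mRNA past the detector should therefore carry a 3 kb plasmid past it too. There is no sieving matrix to trap circular DNA, and the negatively charged wall discourages adsorption.

Detection should transfer as well. SYBR Green dyes are excited efficiently at 488 nm and fluoresce strongly with double-stranded DNA, including the version sold for RNA. The response per nanogram will differ from that of mRNA, but you are calibrating with plasmid. Supercoiled, nicked and linear forms can bind dye differently, which would matter if standards and samples contained different proportions of them. Yours come from the same prep, and sitting in a reservoir is unlikely to shift those proportions enough to threaten a 15% tolerance. Because you are summing the DNA peaks, you do not need the forms resolved.

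The most serious concern in a nanoparticle project would be DNA hidden from the dye by encapsulation or bound to cationic lipid. Your feeds are drawn before lipid mixing, so that cannot account for missing signal here. The feed buffer could be acidic or salty enough to alter injection, stacking or fluorescence, but dilution in running buffer reduces those effects and the matrix-matched standards experience whatever remains. Bracketing standards will show curvature in the response or drift, blanks will show background and carryover, and triplicate injections will give you the repeatability.

Your concentrations will be only as accurate as the value assigned to the standard stock, as with any calibrated assay, but nothing about the switch to plasmid makes that worse. A separate validation run would largely repeat what this sequence already tells you. Go ahead with the method unchanged and measure the twelve feeds as you have described.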